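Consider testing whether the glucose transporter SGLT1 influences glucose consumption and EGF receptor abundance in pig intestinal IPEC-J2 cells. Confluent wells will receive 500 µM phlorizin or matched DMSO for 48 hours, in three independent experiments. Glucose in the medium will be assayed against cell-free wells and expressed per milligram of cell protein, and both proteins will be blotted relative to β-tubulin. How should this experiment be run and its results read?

Run it as planned, comparing phlorizin with DMSO within each experiment and treating the three experiments as the replicates. Subtract the glucose remaining in each well from the cell-free value, multiply by medium volume and divide by cell protein. Quantify SGLT1 and EGF receptor against β-tubulin within the blot's linear range.

Lower consumption would support a contribution from SGLT1, while unchanged consumption would suggest that other routes, such as GLUT transporters, can meet demand. A shift in either band would mean that its abundance responds to phlorizin treatment.

Could two days at 500 µM simply kill the cells? That is unlikely, because phlorizin is a polar glycoside that enters cells poorly and is generally tolerated by epithelial cultures at several hundred micromolar. Both readouts are also normalised to cell material, so modest cell loss would largely cancel. Distorting them would take substantial injury, which should be evident as a broken monolayer and lower protein yield in the assay already planned. Toxicity is no reason to change the design.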